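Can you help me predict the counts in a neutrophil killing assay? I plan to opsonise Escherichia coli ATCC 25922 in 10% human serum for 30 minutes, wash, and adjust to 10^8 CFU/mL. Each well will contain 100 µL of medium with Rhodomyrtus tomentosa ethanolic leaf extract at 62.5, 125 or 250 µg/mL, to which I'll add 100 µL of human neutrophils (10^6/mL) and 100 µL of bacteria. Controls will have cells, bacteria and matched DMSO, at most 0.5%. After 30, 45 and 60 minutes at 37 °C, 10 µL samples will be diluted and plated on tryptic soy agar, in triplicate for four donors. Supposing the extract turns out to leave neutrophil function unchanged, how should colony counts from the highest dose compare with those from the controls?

Let's work out what is in each well. We have 10^7 bacteria and 10^5 neutrophils in 300 µL, and the highest extract concentration falls from 250 to about 83 µg/mL.

Could the extract kill bacteria directly and mimic better neutrophil function? Its main antibacterial constituent, rhodomyrtone, is potent against Gram-positive organisms, but E. coli is protected by its outer membrane and efflux. We would need appreciable killing or growth inhibition within an hour at 83 µg/mL, which is unlikely. Wells containing opsonised bacteria with extract or DMSO, without neutrophils, would confirm that.

We also have 100 bacteria per neutrophil. Even if each cell killed roughly 10–20, we would lose only 10–20% of the inoculum, which growth could offset. That limits sensitivity to altered killing, but creates no difference between our groups.

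So we should expect essentially equal counts in the highest-dose and control wells at all three times. We start near 3.3 × 10^7 CFU/mL, or 3.3 × 10^5 per 10 µL before dilution, and both groups should stay around that level or rise modestly together.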